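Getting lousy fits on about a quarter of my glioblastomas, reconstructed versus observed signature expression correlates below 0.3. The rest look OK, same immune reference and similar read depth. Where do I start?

Start by checking whether those tumors simply have little immune signal. With few leukocytes, signature genes mostly reflect noise and tumor background, so the correlation collapses. Plot fit against a simple score from PTPRC, AIF1, TYROBP and CD53, and against purity if you have it. If the failures cluster at low immune content, report them as immune-low and leave their subset fractions uninterpreted.

If they have plenty of immune signal, the reference is probably missing something. Blood references represent microglia and tumor macrophages poorly, and omit malignant and normal brain cells. Look at the 20 largest residuals in each bad sample, and compare lineage markers between good and bad fits. P2RY12 and TMEM119 suggest microglia, SPP1 and GPNMB suggest tumor macrophages, MBP and SNAP25 suggest adjacent brain, and CHI3L1 suggests mesenchymal tumor. The fix is a glioblastoma single-cell reference, such as GBmap, collapsed to about ten broad types including nonimmune cells.

Similar depth doesn't guarantee similar quality, so also compare duplication, exonic fraction, gene body coverage and batch, and check the histology for necrosis. Re-extract from viable tissue if those explain it.

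Don't silently drop the bad quarter, since that could bias the cohort by subtype or infiltration. If refitting fails, use broad myeloid and T cell marker scores, and run your conclusions with and without those cases.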